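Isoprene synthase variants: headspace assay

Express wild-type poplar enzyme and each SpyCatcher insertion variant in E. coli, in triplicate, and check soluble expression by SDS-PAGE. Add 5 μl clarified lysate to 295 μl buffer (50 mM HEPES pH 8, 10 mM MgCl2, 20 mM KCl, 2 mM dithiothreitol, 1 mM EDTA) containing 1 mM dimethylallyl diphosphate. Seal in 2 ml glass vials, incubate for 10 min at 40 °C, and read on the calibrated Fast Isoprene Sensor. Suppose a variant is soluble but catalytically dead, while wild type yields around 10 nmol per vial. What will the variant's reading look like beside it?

The sensor detects light from reaction with ozone, so a dead variant can give a reading if anything else in the vial supplies isoprene or another responsive vapour. Each vial contains about 300 nmol of dimethylallyl diphosphate, of which wild type converts roughly 3%.

The substrate itself is the first candidate. Allylic diphosphates break down spontaneously, helped by warmth and by magnesium, which remains in large excess over the EDTA. To reach even a tenth of the wild-type signal, about 0.3% of the substrate would have to become isoprene. Breakdown is fast in acid, but HEPES stays near pH 7.8 on warming, where it is slow and gives mainly alcohols that largely remain dissolved. A rough expectation for ten minutes is hundredths to tenths of a nanomole of isoprene.

Dithiothreitol also deserves thought, because volatile reduced sulfur compounds can emit light with ozone. There are about 600 nmol present, but dithiothreitol is barely volatile from water, and only headspace is sampled. Little should decompose in this brief, mild incubation, and most of any sulfide formed would remain in solution as the anion. Interference equivalent to several nanomoles of isoprene is therefore unlikely.

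The lysate could contribute volatiles or substrate turnover, but E. coli has no dedicated isoprene synthase, and the extract is diluted sixtyfold. Its phosphatases and isomerase would mainly give prenol and isopentenyl diphosphate. Glass in contact with buffered solution should add little.

The dead variant should therefore read close to baseline, probably a few percent of wild type or less, and be easily distinguished from 10 nmol despite its normal soluble band. A small nonzero reading would not establish residual activity. It should match empty-vector lysate incubated for the same time in the complete substrate mixture, which is the appropriate background to subtract.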